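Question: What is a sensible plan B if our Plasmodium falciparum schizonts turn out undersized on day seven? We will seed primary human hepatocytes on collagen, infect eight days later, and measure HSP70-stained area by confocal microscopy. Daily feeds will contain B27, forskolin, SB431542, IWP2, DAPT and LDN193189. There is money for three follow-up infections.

Best answer: You are pushing five signalling pathways at once, using settings worked out for someone else's endpoint. Simultaneous changes need not sum, and a good setting for one endpoint can be a poor one for the next.

Those feeds were designed to hold hepatocytes in a differentiated state. They do not improve schizont size or number over B27 alone, and probably lower both, though no one has established how. You might mistake that for your strain's growth limit.

Plan B is to take the mixture apart and select by parasite size. Three of its ingredients help on their own, so clearly neither useful components nor well-maintained cells ensure a useful whole. Set up serum-free Williams' E with B27, that base with 0.5 µM IWP2, that base with 5 µM DAPT, and your present feed. Match donor and sporozoites within each follow-up, measure about 100 schizonts per well on days five and seven, and compare medians across all three runs.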